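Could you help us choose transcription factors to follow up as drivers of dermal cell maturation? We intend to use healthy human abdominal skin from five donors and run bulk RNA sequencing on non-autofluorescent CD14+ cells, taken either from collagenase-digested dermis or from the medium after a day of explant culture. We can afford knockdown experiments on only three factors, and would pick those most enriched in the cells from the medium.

Digestion releases a CD14+ mixture, whereas explants can release essentially only its CD1c+ dendritic-like part, leaving the CD1c− macrophage-like part behind. Your three winners might simply distinguish those subsets. I would start by sorting CD14+CD1c+ cells from both sources and banking the CD1c− cells. Retention has little direct support, and findings vary between labs, so count both subsets in fresh tissue, spent tissue and emigrants, including any stuck to the plastic. If only CD1c+ cells leave and the others remain, choose targets from the matched comparison. If both leave, rank factors within each subset.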